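Dear student,

When does a successful confirmation confirm nothing? Yeast geneticists sometimes find that a cloned fragment rescues a sick strain only because its protein has acquired a stray tail, though nobody knows why. Repeating the test with a tag on that end can reproduce the rescue, while the normal protein does nothing.

An addition made for convenience can thus change a protein's behaviour, and every construct sharing it can agree and still mislead. That brings me to your plan.

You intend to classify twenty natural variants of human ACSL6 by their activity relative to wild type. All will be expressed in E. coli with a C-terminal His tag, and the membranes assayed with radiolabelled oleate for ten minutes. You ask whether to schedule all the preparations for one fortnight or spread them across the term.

Schedule a pilot first. Your variants and their reference all share an altered end, as the yeast constructs do. In ACSL6, however, the known risk is loss of function: a short C-terminal tag can leave it measurably active but roughly tenfold slower than an N-terminally tagged form, probably because its last domain closes poorly. Moderately impaired variants could sink into background and be called dead. Nor must the penalty cancel in a ratio, since a tag can magnify or mask a mutation's effect.

Results elsewhere are mixed, so find out what happens in your hands. Spend the first fortnight on wild type and two variants, each untagged, N-terminally tagged and C-terminally tagged. Express them separately and compare rates per enzyme using one anti-ACSL antibody. Then build the panel with native C-termini, using the N-terminal tag if it matches the untagged results.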